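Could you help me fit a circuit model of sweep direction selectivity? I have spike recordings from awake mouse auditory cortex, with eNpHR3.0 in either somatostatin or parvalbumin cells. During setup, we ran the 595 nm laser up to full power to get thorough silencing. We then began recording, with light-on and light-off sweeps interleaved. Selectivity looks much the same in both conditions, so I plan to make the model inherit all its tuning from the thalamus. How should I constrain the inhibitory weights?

The usual approach is to fit the weights to the on–off difference, but that assumes your light-off trials represent normal cortex. Strong interneuron silencing can abolish sound responses and leave activity irreversibly bursty. If setup disrupted the recurrent activity that somatostatin cells normally restrain, both trial types were affected, and your model could wrongly credit everything to the thalamus.

This risk rests on one lab's unquantified observation, and the masking is an inference. Bright light gives mixed results elsewhere, so test your own preparation.

1. Treat the present null as unresolved. Look for weak responses and sparse firing broken by bursts, but remember that surgical damage can look similar and you have no pre-light baseline.
2. In unexposed mice, record spontaneous activity and reference sound responses before any illumination. Confirm that firing is sustained.
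3. Give brief pulses in silence, starting dim. Stop at the first clear firing increase and keep that intensity. This is the most important change. About 1–3 mW/mm² at the surface may suffice, but brightness is not silencing strength, so titrate each mouse.
4. Calculate 100 × (on − off)/off for spontaneous population firing. Accept 25–100%, and match the increase between cell types.
5. Interleave trials with sweeps of roughly 5–40 octaves/s, illuminating from 500 ms before onset until 300 ms after offset.
6. Compare light-off rates, burstiness and evoked responses before calibration, afterward and at the end. Keep persistently shifted sessions out of a model of normal cortex.
7. Subtract each condition's own 200 ms pre-sound baseline and set negative responses to zero. Compute |U − D|/(U + D) from the upward and downward responses.
8. Fit the weights to these data, modeling the light as partial suppression that reproduces the measured firing increase.

Expect some selectivity to remain, possibly inherited from subcortical inputs. Even a null in healthy cortex would not justify fixing the inhibitory contribution at zero, because suppression was partial.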